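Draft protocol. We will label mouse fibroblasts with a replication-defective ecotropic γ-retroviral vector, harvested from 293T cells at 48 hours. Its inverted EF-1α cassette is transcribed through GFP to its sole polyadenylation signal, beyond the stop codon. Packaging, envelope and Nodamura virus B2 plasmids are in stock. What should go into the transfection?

Comments. B2 is a usual aid for inverted cassettes, but an aid can become a burden when the design already prevents the trouble it treats. That happens when an intron carrying an antisense polyadenylation signal stops the opposing transcript early. Double-stranded RNA is prevented, and B2 can then reduce titer, possibly by hindering packaging.

This reversal requires early termination. Your transcript runs the full length of GFP and can pair with the genome, so B2 has real work to do and should restore part of the lost titer. Use it as usual.

1. Combine transfer, packaging and envelope plasmids with B2 plasmid, starting at half the amount of transfer plasmid.
2. Change the medium the next day and harvest at 48 hours.
3. Titer on fibroblasts, using wells under 20% positive.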